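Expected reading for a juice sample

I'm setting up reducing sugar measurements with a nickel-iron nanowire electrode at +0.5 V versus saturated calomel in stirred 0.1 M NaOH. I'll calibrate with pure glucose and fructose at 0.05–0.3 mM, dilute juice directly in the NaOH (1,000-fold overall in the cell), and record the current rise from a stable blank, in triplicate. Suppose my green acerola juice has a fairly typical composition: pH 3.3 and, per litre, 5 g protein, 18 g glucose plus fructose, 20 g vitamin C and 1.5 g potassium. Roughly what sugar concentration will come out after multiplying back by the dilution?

Expect a substantial overestimate, very roughly 25–45 g/L against the true 18 g/L, because vitamin C will be counted as sugar.

After dilution, the cell contains 0.10 mM sugar and about 0.11 mM ascorbate. At +0.5 V in alkali, the nickel oxyhydroxide surface that oxidises sugars also readily oxidises ascorbate. Equal molar responses would give about 0.21 mM, or 38 g/L after multiplying back. The exact figure depends on relative sensitivity and on how much ascorbate air oxidises in the NaOH before measurement. Dilution leaves the ratio unchanged, and the reading falls within your calibration range, so it may look perfectly credible. The diluted protein, potassium and acidity are negligible by comparison.

Remove ascorbate before adding alkali, for example with an anion-exchange cartridge in a non-hydroxide form that lets neutral sugars pass. Verify the cleanup with a mixture of 18 g/L sugar and 20 g/L vitamin C, or compare with HPLC. Standard addition will not correct this extra current.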